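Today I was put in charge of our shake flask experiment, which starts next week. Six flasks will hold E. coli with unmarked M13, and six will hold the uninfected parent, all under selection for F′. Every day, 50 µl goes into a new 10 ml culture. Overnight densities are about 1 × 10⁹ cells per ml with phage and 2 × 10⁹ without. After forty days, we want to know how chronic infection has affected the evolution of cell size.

The comparison only makes sense if the phage lasts, and F′ selection does not ensure that. In flasks, as in wells, established infections produce less phage and can give rise to uninfected daughters. I could end up with mostly phage-free lines that still grow beautifully.

I will add about 1% uninfected parent at each transfer, grown overnight from the freezer in the same medium. This probably works by keeping new infections going. The fraction is A/(A + E), with A the added cells and E the transferred cells. My 50 µl carries 5 × 10⁷ cells, so I need about 5 × 10⁵ more, or 25 µl of parent diluted 1:100. The denser controls need 50 µl to receive the same proportion of immigrants.

Since 1% is not a proven optimum, I must verify that it works here. Every five days through day forty, I will spot 2 µl of filtrate from all twelve flasks on parent-seeded 0.7% agar. Any flask with a blank spot gets PCR for lingering phage genes.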